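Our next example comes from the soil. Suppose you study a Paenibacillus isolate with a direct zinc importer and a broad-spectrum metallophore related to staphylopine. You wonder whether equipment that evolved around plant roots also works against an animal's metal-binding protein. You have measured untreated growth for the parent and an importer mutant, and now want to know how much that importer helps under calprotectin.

Challenge both strains with wild-type calprotectin at several doses. Express each blank-corrected density as a fraction of that strain's untreated control, divide the mutant's fraction by the parent's, and subtract from one.

Why not simplify things with zinc-only protein? Because the metals it no longer captures may hamper the metallophore, making the direct importer look necessary where native protein would leave it dispensable. That idea rests on slim evidence from staphylococci. To check it in your isolate, run the variant alongside, and report it as a separate metal environment.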